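Actin cables in the fungus Aspergillus nidulans grow to about three times their usual length when the fluorescent probe Lifeact is moderately expressed. The probe stabilises the structures it displays, although the colonies reach normal size and give no warning.

Similarly, cultured cells stained with MitoTracker Green can give steady, linear readings of a mitochondrial enzyme that are nevertheless too low, possibly because the dye reacts with thiols. Both probes alter living function while the experiment appears sound.

**Worked case**

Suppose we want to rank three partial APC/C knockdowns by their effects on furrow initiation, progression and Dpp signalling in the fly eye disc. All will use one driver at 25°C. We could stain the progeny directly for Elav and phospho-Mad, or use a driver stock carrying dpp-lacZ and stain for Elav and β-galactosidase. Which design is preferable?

Only the second design places a probe in tissue that is still developing. The reporter corresponds to Lifeact or the dye, and the furrow to the cables or the enzyme. Knockdowns could be scored as too severe and assigned to the wrong stage. Unlike those probes, however, this one can pass a direct test in healthy cells, so it must be validated in the depleted tissue.

The first design is preferable, because dpp-lacZ can enhance a partial APC/C knockdown until a progression defect resembles an initiation failure. The mechanism remains unproven. Rank the lines in reporter-free discs, recording the fraction with a furrow and the Elav-positive share of the eye field, and read signalling from phospho-Mad. Should the reporter be needed later, compare each knockdown and the driver control with and without it. Use it only for lines whose severity is unchanged and could still have increased.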